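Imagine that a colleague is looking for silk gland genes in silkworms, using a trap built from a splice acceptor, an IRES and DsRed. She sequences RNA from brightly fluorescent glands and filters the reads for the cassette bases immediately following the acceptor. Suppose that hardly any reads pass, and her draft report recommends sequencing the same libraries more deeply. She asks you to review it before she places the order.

The report treats a nearly empty search as a shortage of reads. However, splicing in an IRES trap can skip the intended acceptor and remove the IRES without abolishing fluorescence. That is worth checking in these silkworms, because extra depth would never restore a spliced-out search tag.

She should search both orientations for the opening bases of the DsRed coding sequence, using at least 14 with no genomic match. Reading upstream to where cassette gives way to host reveals the junction. Hold the order until she has reanalyzed the existing files.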